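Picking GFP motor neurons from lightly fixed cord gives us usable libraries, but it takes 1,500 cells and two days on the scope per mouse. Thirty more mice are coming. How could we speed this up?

I would first try collecting far fewer cells. Motor neurons are large and rich in RNA, so 100 to 300 profiles should support gene-level differential expression. Needing 1,500 suggests that crosslinked RNA is being lost in extraction, or that the library prep needs too much input.

Before the mice arrive, I would make these changes:

- Try sucrose instead of fixative, which costs RNA even when used lightly. Perfuse with 20 ml each of PBS and 20% sucrose, soak overnight in cold 30% sucrose, and freeze in −40°C isopentane. Take frozen sections straight into 70% ethanol, dehydrate through to xylene and vacuum dry. This keeps bright eGFP visible in brain, but check your cells on a dried cord section.
- If you still need fixation, use an FFPE extraction with proteinase K and heat reversal. Start with an hour at 56°C and 15 minutes at 80°C, and elute in about 15 µl.
- Use a prep designed for scarce, fragmented RNA, such as SMARTer Stranded Total RNA pico or Smart-3SEQ.
- Cut longitudinal sections through the ventral horn, which puts long runs of motor neurons on each section.
- Mark cells first, cut them as a batch into one cap, and outline touching neurons together.

Test duplicate pools of 100, 250 and 500 cells from one spare cord against your existing libraries. Choose the smallest that preserves gene detection, replicate agreement and Chat enrichment over Aqp4 and Mbp. At your current pace, 250 cells would take under three hours, reducing sixty scope days to about ten.

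If you still need large numbers, sorting nuclei lets you process several cords a day. It works best with unfixed tissue and needs a nuclear label, because cytoplasmic GFP is lost. RiboTag avoids picking altogether, but only helps if the mice carry the right alleles. The easiest fallback for this cohort is cutting out whole motor pools, provided you can accept glial and interneuron RNA.

Freeze the cords as they arrive, keep the blocks at −80°C, and section shortly before capture. Use one protocol for all thirty and balance groups across collection days and library batches.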